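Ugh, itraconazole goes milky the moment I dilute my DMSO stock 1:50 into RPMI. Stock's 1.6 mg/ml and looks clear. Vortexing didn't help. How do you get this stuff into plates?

The itraconazole is precipitating because 1:50 gives 32 µg/ml, far above its solubility in RPMI. Vortexing won't rescue it, so discard that dilution and lower your top concentration. A final 4 µg/ml is enough for most yeast work.

Do the whole twofold series in neat DMSO, then dilute each concentration separately into medium, since serially diluting a suspension carries the error down the plate. Make the series at 200 times final, starting at 0.8 mg/ml. Add each 1:100 to RPMI warmed to 35 °C, mixing as it goes in, and immediately dispense 100 µl per well. Adding 100 µl of inoculum gives a top concentration of 4 µg/ml in 0.5% DMSO. Match that DMSO in the controls.

If it still clouds, or you need to go higher, skip the aqueous intermediate and mix 2 µl of a 100-fold DMSO stock straight into 198 µl of inoculated medium. Expect some precipitation at 8 to 16 µg/ml even then.

Include a cell-free drug row and check it under the microscope after incubation, because crystals can read as growth. A QC strain such as Candida parapsilosis ATCC 22019 will show whether you're losing drug. If its MIC runs high, make fresh stock.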